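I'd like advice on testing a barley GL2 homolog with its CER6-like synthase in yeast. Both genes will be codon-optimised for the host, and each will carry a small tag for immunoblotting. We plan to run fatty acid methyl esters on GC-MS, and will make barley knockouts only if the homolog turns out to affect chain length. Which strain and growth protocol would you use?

People usually fear poor translation of cereal genes, but your recoding addresses that and the blots will check it.

I would think harder about letting a negative from a substitute organism end the project. Proteins can be present, and even visibly active, while showing only part of what they do, because the outcome also depends on the host and how it is grown.

You might see larger peaks but no new ones, and cancel worthwhile knockouts. Maize pairs behave just so after 48 hours of GAL1 induction on galactose, although they advance from 28:0 to 30:0 after 72 hours under GPD on glucose. They also fail to extend in haploids lacking ELO3, even under GPD. Neither effect is explained, and barley may or may not follow maize.

As regime and host can make a lengthening protein look like one that only adds quantity, I'd begin in a wild-type diploid with its elongase intact. Use high-copy GPD plasmids, selective glucose medium, 30°C and the full 72 hours. Check with a standard that you can detect traces of 30:0, and look for a longer product missing from empty-vector and both single-gene cultures. If there is none, keep the knockouts under consideration until you have tried a second diploid and the galactose regime.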